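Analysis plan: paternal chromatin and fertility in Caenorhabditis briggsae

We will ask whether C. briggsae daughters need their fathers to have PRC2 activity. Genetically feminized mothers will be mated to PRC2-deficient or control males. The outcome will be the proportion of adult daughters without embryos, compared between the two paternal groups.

Fertility alone will not be interpreted as zygotic rescue. In C. elegans, mes-3 homozygous fathers sire mostly sterile hermaphrodites, even heterozygous ones, with mes-3/+; fem-2(ts) mothers, and this reportedly takes both maternal mutations. Whether C. briggsae behaves similarly is unsettled, so a comparable maternal background will be our starting point.

We will run the C. elegans cross concurrently as a positive control, feminizing mothers at 24 °C, rearing broods at 15 °C, and comparing homozygous with heterozygous fathers within offspring genotypes. Fertile C. briggsae broods will prompt tests of maternal background and temperature before any claim of compensation.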